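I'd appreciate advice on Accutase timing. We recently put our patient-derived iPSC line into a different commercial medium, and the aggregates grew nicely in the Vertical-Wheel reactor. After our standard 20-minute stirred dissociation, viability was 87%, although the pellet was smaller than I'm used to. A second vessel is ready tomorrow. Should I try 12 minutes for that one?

Keep 20 minutes tomorrow and test the stirring. A new medium may make cells more vulnerable to shear, and even a 50% loss can escape a viability reading because destroyed cells aren't counted. Take a mixed sample before harvesting, pellet it, and digest it for those same 20 minutes at 37°C, just flicking, then triturating at the end. Scale its count to the remaining culture volume and express your harvest as a percentage of that total. Recovery far below your old medium's implicates agitation more than digestion time. This isn't proof, so check whether slower stirring restores the yield.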